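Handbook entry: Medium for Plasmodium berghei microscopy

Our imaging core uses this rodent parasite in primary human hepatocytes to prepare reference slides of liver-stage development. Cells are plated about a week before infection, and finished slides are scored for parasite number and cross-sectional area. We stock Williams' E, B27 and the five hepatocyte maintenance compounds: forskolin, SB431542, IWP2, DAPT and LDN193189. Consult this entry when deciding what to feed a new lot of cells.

1. Use serum-free Williams' E with B27 as the reference. Do not default to all five compounds. Together they preserve differentiation but support P. falciparum schizonts poorly, even though three are helpful separately.

2. Give each compound its own wells, including IWP2 at 0.5 µM, SB431542 at 10 µM and DAPT at 5 µM. These are the three that help P. falciparum, but their benefits may not carry over to P. berghei.

3. Dose daily from the day after plating and continue after inoculation, because a benefit can vanish if the medium is switched.

4. Choose by parasite number and area, since host differentiation does not predict either. Fix at about two days, as this species develops quickly, and count host nuclei to detect cell loss.

5. Adopt a combination only when it outperforms both the reference and its strongest component on the same donor and sporozoite batch. This is the decisive check, because individual benefits need not survive mixing.

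6. Confirm the choice in at least three independent infections, since sporozoite batches vary.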